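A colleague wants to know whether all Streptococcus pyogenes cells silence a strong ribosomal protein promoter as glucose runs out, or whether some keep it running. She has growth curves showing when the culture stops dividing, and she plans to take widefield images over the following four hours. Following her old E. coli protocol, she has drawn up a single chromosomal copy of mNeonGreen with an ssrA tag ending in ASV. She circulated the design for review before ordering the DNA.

The tag should be changed to LDD. In S. pyogenes, ASV leaves single-copy mNeonGreen almost invisible by widefield microscopy, so even active cells would look switched off. Untagged protein lingers too long, and the native tag gives no detectable signal. LDD is often considered a stable control, but here it keeps cells visible while losing about half its signal in three hours. Estimating brightness as 1/(growth rate + decay rate) will not reveal the problem, because ASV is far dimmer than that predicts, for unknown reasons.

She should proceed as follows.

1. Encode codon-optimized mNeonGreen, followed by the full S. pyogenes ssrA tag with its last three residues changed to LDD, and a stop codon.
2. Put untagged and promoterless controls at the same integration site, since location affects expression.
3. Grow cells in RPMI-based defined medium to keep autofluorescence low. Start with a 100× objective and roughly 300 ms exposures, and confirm that growing cells clearly outshine the promoterless control.
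4. Provided the strain is susceptible, block translation in exponential phase with 100 µg/mL spectinomycin, alongside a water control. From background-subtracted fluorescence, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.
5. Image during growth, at arrest and hourly afterward. If synthesis stops completely and decay stays exponential at the same rate, expect losses of about 20% at one hour, 50% at three and 60% at four. Cells should dim without going dark.
6. Repeat the block at arrest, and compare treated and untreated single-cell distributions before attributing bright cells to continued expression.

These expectations rest on one strain, promoter and fluorophore, with brightness judged qualitatively and decay measured in bulk after antibiotic treatment. Her own checks therefore matter, since decay during natural arrest may differ. LDD suits her four-hour question, but it cannot resolve differences of minutes.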